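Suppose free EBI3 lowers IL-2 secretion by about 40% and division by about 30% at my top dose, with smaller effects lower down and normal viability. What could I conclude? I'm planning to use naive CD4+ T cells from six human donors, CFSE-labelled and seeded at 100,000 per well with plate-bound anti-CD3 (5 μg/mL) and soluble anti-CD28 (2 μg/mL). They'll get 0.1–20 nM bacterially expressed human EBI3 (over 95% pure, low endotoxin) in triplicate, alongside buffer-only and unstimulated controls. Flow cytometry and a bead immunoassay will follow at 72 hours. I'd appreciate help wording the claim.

That result would indicate that EBI3 itself dampens naive CD4+ T-cell activation. The dose dependence supports a real effect, and normal viability argues against simple toxicity.

Because EBI3 pairs with p28 to form IL-27 and with p35 to form IL-35, one might wonder whether traces of those account for it. They would need a route into your preparation, though. Mammalian expression cells could conceivably supply a partner that co-purifies, but bacteria expressing only EBI3 have no genes for either subunit. The remaining few percent of protein will be bacterial material or EBI3 fragments, so that explanation can be set aside.

Use the six donors as your replicates, averaging triplicates and comparing each donor with their own buffer control. If the effect is consistent across them, you can write: "Recombinant human EBI3, added without a partner subunit, dose-dependently inhibited anti-CD3/CD28-induced IL-2 secretion and proliferation of naive human CD4+ T cells in vitro, by approximately 40% and 30%, respectively, at 20 nM after 72 hours, without reducing viability."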